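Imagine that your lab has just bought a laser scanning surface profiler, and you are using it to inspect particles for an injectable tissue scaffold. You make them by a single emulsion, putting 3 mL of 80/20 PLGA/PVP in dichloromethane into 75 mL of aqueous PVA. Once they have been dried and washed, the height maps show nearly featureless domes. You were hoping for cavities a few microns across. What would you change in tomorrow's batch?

Begin by dividing the oil volume by the water volume. You get 4%, and from about 3% this blend gives small pores or none, whichever instrument you look with.

Now, some of you will look up the solubility of dichloromethane, find roughly 1–1.5% by volume, and propose going below it so that the droplets harden with their PVP inside. That sounds sensible, but you would jump right over the range you need. At 1%, you should expect submicron pores. The large ones appear around 2–2.5%, a little beyond saturation. Why? Perhaps the PVP needs a short delay to gather into large domains, while a long delay lets it slip into the water. Treat that as a hypothesis.

So write this down: start with oil equal to 0.02 times the bath. Tomorrow, that means 1.5 mL. Because the rule comes from a single family of formulations, also run 1.5%, 2.5% and 3% under matching conditions. Examine several particles from each, using SEM to catch pores your profiler might miss. Only then consider adding PVP, and don't assume these numbers apply to another solvent, another porogen or a double emulsion.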